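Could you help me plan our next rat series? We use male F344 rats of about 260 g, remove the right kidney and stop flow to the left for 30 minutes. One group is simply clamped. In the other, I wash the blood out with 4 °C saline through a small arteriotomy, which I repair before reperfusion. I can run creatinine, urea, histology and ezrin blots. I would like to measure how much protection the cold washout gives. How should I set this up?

Most people would compare those two groups and treat the cold one as protected. Plan for the reverse. Your warm clamp is mild, with function improving by day 3 and necrosis resolving around day 5. Cold saline can produce a higher peak and injury that persists through day 5, possibly because unbuffered sodium chloride replaces blood just as the sodium pumps fail.

1. Add a flush with histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C, and make it your default for minimizing flush injury. This is the most useful change, although HTK is not proven better than no flush.
2. Run both fluids at 4 and 15 °C. Expect saline to be similarly harmful at both, and HTK to do less damage, particularly at 4 °C.
3. Keep the clamp-only group, and add shams and an unflushed group with arteriotomy and repair. Hold ischemia at 30 minutes in all ischemic groups.
4. Pilot saline against clamping to estimate the day 1 creatinine difference, d, and standard deviation, s. Use about 16(s/d)² + 1 rats per group for 80% power at α = 0.05, testing two-sided. If d equals s, that means 17, plus losses and animals for early histology.
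5. Measure creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis blind on the same postoperative days, expecting the clearest separation on days 3–5.
6. Normalize ezrin to protein disulfide isomerase, because cold may disturb actin and tubulin. Use the removed kidney as the reference. Ezrin may drop by about a third after flushing, but that would not prove it causes the injury.
7. Check that shams stay normal and clamp-only rats recover on schedule. Compare saline with HTK before blaming your suturing.

The evidence is slim and other laboratories report mixed results, so let your own controls confirm the pattern. Do not extend it to longer ischemia, where warm injury becomes severe.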